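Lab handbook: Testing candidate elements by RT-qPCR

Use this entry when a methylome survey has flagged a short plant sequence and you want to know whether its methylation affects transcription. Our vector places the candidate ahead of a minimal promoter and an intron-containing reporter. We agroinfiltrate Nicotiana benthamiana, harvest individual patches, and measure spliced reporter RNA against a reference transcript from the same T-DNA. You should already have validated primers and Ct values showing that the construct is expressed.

1. Always include dCas9 fused to the human TET1 catalytic domain. This is the most important choice, because the leaf may methylate the candidate unaided. A methyltransferase alone could then miss the response entirely.

2. Prepare a central guide, terminal guides and a scrambled guide, and deliver them individually. Editing appears to have a short reach, so only one position may work.

3. Combine each guide with active TET1, dead TET1 and dCas9 alone. A change that also appears with the last two suggests a binding artifact.

4. Add a methyltransferase and its dead counterpart, since some candidates may stay unmethylated. Run the minimal-promoter vector and a known methylation-independent element to expose nonspecific effects.

5. Keep each comparison on one leaf, because leaves vary in expression. Save tissue for both RNA and DNA.

6. Calculate expression as 2^(reference Ct − reporter Ct), provided both primer pairs are close to fully efficient. Then take R = (targeting/scrambled for active TET1) ÷ (targeting/scrambled for dead TET1), which corrects for binding. Test log R against zero, using one value per plant for each guide.

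7. Read R below one as methylation supporting transcription and R above one as methylation repressing it. Swap these readings for the methyltransferase, since it edits in the opposite direction.

8. Bisulfite sequence the reporter from scrambled and targeted patches, bearing in mind that leftover Agrobacterium plasmid can lower apparent methylation. A high baseline favors the TET1 test, and a low one favors the methyltransferase test. Record a null as inconclusive unless methylation changed.

9. If the leaf seems saturated, add methylation in Saccharomyces cerevisiae, which starts with none. Integrate the candidate before an aureobasidin A resistance gene and express dCas9-MQ1(Q147L). Compare growth with targeting and scrambled guides in at least eight colonies, and confirm reversal with methylation inhibitors. A negative may only reflect missing plant regulators.

Support for this approach is limited to one transposon-related element, with host methylation inferred and weak methyltransferase activity not excluded. No typical effect size is known, so do not skip step 8.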